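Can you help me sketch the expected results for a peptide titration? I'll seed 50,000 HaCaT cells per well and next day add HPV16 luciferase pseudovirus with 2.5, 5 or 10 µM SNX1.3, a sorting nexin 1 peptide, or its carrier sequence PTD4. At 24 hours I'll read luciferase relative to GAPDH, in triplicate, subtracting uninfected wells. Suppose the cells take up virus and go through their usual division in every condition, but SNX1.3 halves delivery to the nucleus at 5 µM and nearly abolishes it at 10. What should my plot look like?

Luciferase is made only after the packaged reporter reaches the nucleus, so I expect light output to track delivery roughly in proportion. What else could differ between the wells?

HPV needs mitosis for nuclear entry, so a peptide that slowed division could mimic a trafficking block. Here division and uptake are normal, which removes that concern and means GAPDH should be similar throughout. Twenty-four hours is fairly early for expression, but that lowers the signal in both arms and matters only if the controls sit close to background.

I also wonder whether peptide exposure could alter reporter expression itself. PTD4 at matching concentrations accounts for carrier effects. A separate effect of the SNX1 sequence would need to be large to reshape the curve, and nothing here suggests one.

I would plot background-subtracted luciferase divided by GAPDH against concentration, as a percentage of the matching PTD4 value. PTD4 then sits at 100%, and its unscaled values should also be roughly flat. SNX1.3 should fall to about 50% at 5 µM and close to zero at 10 µM. The 2.5 µM point isn't fixed by your assumptions, but I would pencil it in at roughly 75–95%, giving a fairly steep decline with half-inhibition near 5 µM.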